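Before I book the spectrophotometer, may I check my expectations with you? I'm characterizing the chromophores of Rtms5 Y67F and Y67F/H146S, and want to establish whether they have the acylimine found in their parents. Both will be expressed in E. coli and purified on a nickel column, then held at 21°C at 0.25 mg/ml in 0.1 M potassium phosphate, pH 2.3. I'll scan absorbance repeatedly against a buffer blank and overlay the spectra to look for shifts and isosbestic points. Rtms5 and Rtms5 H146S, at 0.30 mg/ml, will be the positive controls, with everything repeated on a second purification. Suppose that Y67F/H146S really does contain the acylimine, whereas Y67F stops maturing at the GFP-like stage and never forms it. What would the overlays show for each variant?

Your test relies on acid opening the protein so that water can add across the acylimine, shortening the conjugation and moving absorbance to the blue. I would first ask whether acid could shift a chromophore that has no acylimine. Unfolding changes its environment, and protonation can change its spectrum. However, Phe67 has no phenol to titrate, and any protonation of the imidazolinone follows exposure almost immediately. To mimic hydration, these effects would have to produce a gradual conversion between bands many tens of nanometers apart. Slow unfolding could give a gradual change, but for a GFP-like phenylalanine chromophore it should be modest and remain in the near ultraviolet.

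The other issue is that your controls differ from the variants in more than the linkage. Their tyrosine chromophores absorb further to the red and undergo a large initial shift on protonation, and the proteins may unfold at different rates. They therefore show that the treatment works, but their wavelengths and kinetics will not transfer. The small concentration difference only scales the amplitude. Record a neutral spectrum of each protein and start the acid scans promptly, so that you catch a fast conversion.

Under your supposition, Y67F/H146S should show a band at roughly 400–440 nm that decays while a new one grows at roughly 340–360 nm. Once unfolding is complete, the scans should cross at an isosbestic point between them. Y67F should absorb at roughly 340–360 nm from the outset and, after any small initial adjustment, give essentially superimposable scans, with no comparable conversion or isosbestic point. The two variants should thus end with similar spectra, but only the double mutant should get there from a longer-wavelength band. The parents should show the corresponding conversion at longer wavelengths, roughly 440 to 380 nm after protonation.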